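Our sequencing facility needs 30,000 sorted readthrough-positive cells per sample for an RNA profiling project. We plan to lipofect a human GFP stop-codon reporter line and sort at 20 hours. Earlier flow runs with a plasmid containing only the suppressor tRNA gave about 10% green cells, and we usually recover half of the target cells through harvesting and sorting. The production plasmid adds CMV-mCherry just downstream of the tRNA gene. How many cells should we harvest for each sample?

Every collected cell must both show readthrough and survive handling. If N cells are harvested, a fraction f are green and a fraction r are recovered, the yield is E = N × f × r. Therefore, N = E / (f × r).

Inserting the earlier fraction gives 30,000 / (0.10 × 0.5) = 600,000 cells. However, that assumes f survives the change of plasmid. Green cells depend on Pol III making the tRNA, and an active Pol II cassette on the same molecule can make them severalfold rarer, whether the genes are tandem or convergent. Neither the red fraction nor the brightness of green cells enters the equation, and both can look normal while the yield collapses.

Obtain the right f as follows.

1. Preferably, return to the original tRNA plasmid and deliver mCherry separately. Check that its backbone has no Pol II resistance cassette. If one plasmid is essential, try a weaker marker promoter.
2. Until the combined construct has been piloted, budget for a tenfold drop. This gives 30,000 / (0.01 × 0.5) = six million cells per sample. At that fraction, the original budget would deliver only 3,000.
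3. Pilot the original plasmid, the production plasmid and the separate pair. Match copy numbers and equalize mass with promoterless filler. Add mCherry alone to measure background, and a production plasmid with its Pol II cassette inactivated to test the effect of length.
4. Read the pilot at 12 and 20 hours, since the shortfall can widen. Record green cells as a fraction of all live cells, keeping brightness as a separate measure.
5. Recalculate N with the 20-hour fraction for the design you choose.

Tenfold is only a planning allowance, based on limited evidence from closely spaced promoters and short transfections. Let the pilot replace it and confirm that separate delivery retains the original yield.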